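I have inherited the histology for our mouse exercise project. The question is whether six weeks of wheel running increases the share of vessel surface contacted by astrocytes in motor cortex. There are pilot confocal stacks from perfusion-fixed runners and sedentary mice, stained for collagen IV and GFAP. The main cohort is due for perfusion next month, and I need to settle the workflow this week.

These percentages come from turning one channel into a vessel surface and asking how much lies beside GFAP. Anything unstained never enters my denominator. That worries me, because in perfusion-fixed adult rats, even healthy ones, the most thickly wrapped stretches often show little collagen IV despite pepsin. If mice behave similarly, extra wrapping in runners could vanish from my measurement. The rat evidence is only qualitative, so I must look for myself.

I need a separate vessel label. Tomato lectin can miss roughly two-fifths of mouse vessel area, and fluorescent gelatin can reduce GFAP-positive area. I will pilot a cold-perfused fluorescent dextran–acrylamide cast. Support for that choice is thin too, so I will check that it survives processing, runs through dense GFAP, and leaves GFAP comparable to conventionally fixed controls.

I will segment the cast alone, set one contact distance from clearly apposed processes, and calculate 100 × contacted surface / total surface per mouse. Recalculating on collagen-positive segments will tell me whether the old workflow distorts runners and sedentary mice differently.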